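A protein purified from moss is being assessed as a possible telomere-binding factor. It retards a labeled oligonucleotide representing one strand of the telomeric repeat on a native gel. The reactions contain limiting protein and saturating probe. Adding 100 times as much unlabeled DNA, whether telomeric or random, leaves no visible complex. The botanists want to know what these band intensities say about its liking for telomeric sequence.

Competing DNAs share scarce protein in proportion to concentration divided by dissociation constant, Kd. Give the probe weight 1. A competitor at x-fold excess, with r times the Kd, has weight x/r, so the probe keeps 1/(1 + x/r). At x = 100, equal affinity leaves 1% and tenfold weaker affinity leaves 9%. Both can look blank. The complementary strand appears nowhere in this expression, so it could bind far more tightly unnoticed. Therefore, titrate protein directly against each strand, the duplex and matched scrambled controls, and judge selectivity from ratios of apparent Kd values.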